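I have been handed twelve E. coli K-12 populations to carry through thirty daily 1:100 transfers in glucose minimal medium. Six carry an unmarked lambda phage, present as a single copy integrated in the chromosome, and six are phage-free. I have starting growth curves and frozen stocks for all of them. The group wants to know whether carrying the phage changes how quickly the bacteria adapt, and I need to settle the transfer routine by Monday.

I will simply dilute each culture 1:100 into fresh medium every day. Adding about 1% uninfected ancestor at each transfer would make sense for an unselected, non-integrating phage like M13, which can vanish during passage, probably because some daughter cells inherit no copies. But this lambda sits in the chromosome, so it is copied and passed to both daughters along with everything else. Extra ancestor would introduce gene flow that I have no reason to accept. I will confirm the prophage in my usual final strain checks and compare growth gains as planned.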